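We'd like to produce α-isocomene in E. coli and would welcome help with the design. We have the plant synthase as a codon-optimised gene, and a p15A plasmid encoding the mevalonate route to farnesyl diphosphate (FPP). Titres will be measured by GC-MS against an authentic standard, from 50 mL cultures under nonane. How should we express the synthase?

People tend to fear that plant codons will translate badly, which your optimised gene takes care of. I'd think about the handover, where a generously supplied intermediate passes to a lone catalyst. If that catalyst lags, production lags with it, and the surplus may inhibit reactions further back.

Here the surplus would be FPP, acting on mevalonate kinase. A sparse synthase therefore probably loses product in two ways, and your titre would understate what the strain can do. How much extra expression recovers is a property of each enzyme, and can't be reasoned out.

Begin with the synthase alone under T7 on a ColE1-type plasmid in a DE3 strain, keeping the pathway under a moderate promoter like lacUV5. The familiar high-copy trc design can leave synthase limiting despite optimised codons. Budget for only about 20% more α-isocomene, though, well short of the tripling available with some bacterial synthases. Include a trc control with the same host and pathway plasmid, and measure titre over 72 hours, along with soluble synthase and FPP if you can. If FPP stays high under T7, investigate folding or slow catalysis.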